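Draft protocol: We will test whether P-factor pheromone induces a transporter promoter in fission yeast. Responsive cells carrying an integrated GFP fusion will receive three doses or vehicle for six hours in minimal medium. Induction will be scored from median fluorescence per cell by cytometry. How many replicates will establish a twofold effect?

Comments: The treatment remodels the cells that make the signal, so it may shift the readout independently of your target. Similarly, prolonged proteasome inhibition can, for unknown reasons, lower RNA from a supposedly constant promoter.

In sensitized budding yeast, even far1Δ, pheromone raises reporter per cell three- to fourfold regardless of promoter, with the dose and Ste12 dependence of true induction. If fission yeast does likewise, replication would only make a false induction more precise. Run a pilot first.

1. Include two constitutive reporters and a reporter-free strain at every dose.
2. Subtract matched autofluorescence, divide by side scatter, and check that constitutive fold changes approach one.
3. Cross-check by dividing your raw fold change by theirs.
4. Choose replicate numbers using the uncertainty in both terms.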